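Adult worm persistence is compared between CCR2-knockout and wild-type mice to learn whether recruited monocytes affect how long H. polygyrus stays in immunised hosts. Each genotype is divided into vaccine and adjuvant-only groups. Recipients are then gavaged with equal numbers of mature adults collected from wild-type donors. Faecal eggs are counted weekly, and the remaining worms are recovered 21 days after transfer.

Unvaccinated CCR2 knockouts can die with gut bleeding after a larval challenge, when the developing worms break out of the wall around days 7–9. These recipients get mature adults, which stay in the lumen, and their eggs do not develop into infective larvae inside the host. That injury is therefore absent, and the standard comparison applies.

1. Distribute worms from one pool across all four groups, with similar sex ratios, so that inocula and egg output are comparable.
2. Keep routine welfare records and cage changes. Clean bedding limits accidental exposure to larvae.
3. Collect faeces weekly and count adults blind on day 21. Egg counts alone confound worm number with fecundity.
4. Verify reduced intestinal monocytes in the knockouts, since the interpretation depends on it.
5. Compute 1 − (vaccinated mean / adjuvant mean) within each genotype, because transferred worms may establish differently in the two.
6. Test the genotype-by-vaccination interaction and give its confidence interval. Restrict conclusions to adult persistence, since transfer bypasses immunity against larvae.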